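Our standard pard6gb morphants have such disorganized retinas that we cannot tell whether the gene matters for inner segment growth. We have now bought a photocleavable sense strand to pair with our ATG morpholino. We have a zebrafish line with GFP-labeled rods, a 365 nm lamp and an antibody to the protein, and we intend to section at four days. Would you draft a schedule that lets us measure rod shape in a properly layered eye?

Most people would first irradiate at about 50 hours post fertilization (hpf), just ahead of photoreceptor differentiation at 52 hpf. Expect little or nothing from that, or even from 42 hpf. Once released, the morpholino has to find its target, and the protein already present has to disappear. Allow nearly a day.

1. Make 30 hpf your working time, calculated as 52 hpf minus a 22-hour lead. The retina has yet to form its layers then, but remaining protein probably carries it through much of that process.

2. Anneal the morpholino and sense strand at about 1:1, inject, and shield the embryos from light. Find an exposure at 5 hpf that recreates your standard morphants. You may need up to about 20 minutes.

3. Irradiate pilot groups at 24, 30, 36 and 42 hpf. Take forward the latest group with a strong rod phenotype and orderly layers. The evidence for the length and cause of the delay is slim, so let this pilot decide.

4. Fix some embryos from each group at 52 hpf and use your antibody. If the protein persists, normal rods tell you nothing about whether it is required.

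5. Carry injected siblings that never see the lamp through to day four. Defects in these would suggest leaking cages.

6. Count GFP-positive rods and confirm differentiation before judging shape. You could lose half to three quarters of them, and nearly all photoreceptors if you also target a redundant paralog.

7. Report those counts with the apical fraction. This is the distance from the outer limiting membrane to the inner segment tip, divided by the distance from the outer plexiform layer to the same tip.

If you need to act near 50 hpf, work at the protein level, for example by inhibiting the partner kinase aPKC. That bypasses the wait for turnover, although it tests the kinase rather than Pard6 itself.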